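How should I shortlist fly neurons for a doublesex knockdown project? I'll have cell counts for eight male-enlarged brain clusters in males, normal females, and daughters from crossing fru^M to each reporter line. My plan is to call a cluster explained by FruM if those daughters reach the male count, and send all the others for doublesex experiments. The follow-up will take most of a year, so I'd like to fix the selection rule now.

Assigning whatever fru^M daughters lack to doublesex is the natural approach, but it assumes that they show everything FruM can do. In Tk-GAL4 neurons they don't. There, fru^M/+ females have an incomplete labeled set, yet females with fru^M over the fru^4-40 deficiency have the male number while still making female doublesex. Your rule would wrongly shortlist those cells. The effect is unexplained and established only for that class, so test each of your clusters.

Build fru^4-40 into the reporter lines and count both female genotypes separately. Keep your normal females, and use +/+, +/fru^4-40 and fru^M/fru^4-40 males to catch allele effects. Match labeling tools across groups. If a line contains fru^FLP, replace it with a recombinase outside fru, such as Otd-nls:FLPo. The knock-in behaves as a hypomorph, albeit on evidence from just one neuron class in males.

Leave off clusters where both female genotypes reach male numbers, and those where only fru^M/+ is low. Shortlist the clusters where both fall short, and check their labeling before starting knockdowns.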